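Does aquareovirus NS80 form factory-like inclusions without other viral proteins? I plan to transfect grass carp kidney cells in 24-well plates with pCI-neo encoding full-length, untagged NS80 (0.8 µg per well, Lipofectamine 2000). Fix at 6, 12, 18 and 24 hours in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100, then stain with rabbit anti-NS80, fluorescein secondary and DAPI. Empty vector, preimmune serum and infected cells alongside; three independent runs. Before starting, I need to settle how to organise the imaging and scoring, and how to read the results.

The question is one of sufficiency, so the key comparison is between NS80 alone and NS80 in infected cells. Untagged protein avoids tag-driven clustering, while empty vector and preimmune serum define background staining.

The main alternative reading is that overexpressed NS80 misfolds into aggregates. To explain the result, this would have to generate most of the inclusions, including those in weakly expressing cells at early times. That is unlikely for a full-length protein in cells from its natural host, particularly as NS80 is the counterpart of the orthoreovirus factory scaffold µNS. Aggregation would tend to give irregular clumps or a single juxtanuclear mass, mainly in bright cells late on. The planned time course and infected comparison would reveal that pattern.

For imaging, collect z-stacks from predetermined fields chosen in DAPI, using fixed, unsaturated settings and a positivity threshold set from the negative controls. Aim for roughly 100 positive cells per time point per run, accepting that few may be detectable at 6 hours. Classify each as diffuse, small puncta, smooth globular inclusions or irregular clumps, and record inclusion number, area, position and total cell fluorescence. Use NS80-positive cells as the denominator, and compare with infected cells of similar brightness, since expression timing will differ.

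The plan can proceed as written. The likeliest result is small cytoplasmic puncta giving way to larger globular inclusions resembling those in infection. That would show that NS80 forms factory-like inclusions without other viral proteins. Persistently diffuse staining at infection-like levels would instead suggest that another viral component is needed.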